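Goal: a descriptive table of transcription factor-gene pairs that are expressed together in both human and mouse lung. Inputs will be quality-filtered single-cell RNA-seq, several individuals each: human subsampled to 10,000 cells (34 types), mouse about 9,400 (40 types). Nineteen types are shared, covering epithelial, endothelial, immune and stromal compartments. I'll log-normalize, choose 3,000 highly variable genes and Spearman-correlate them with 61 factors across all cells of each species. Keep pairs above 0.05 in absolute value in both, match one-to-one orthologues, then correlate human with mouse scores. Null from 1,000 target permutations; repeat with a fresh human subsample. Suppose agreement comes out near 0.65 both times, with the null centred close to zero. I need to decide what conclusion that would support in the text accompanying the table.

Let's imagine the table turns out to mislead despite a clean null and a stable repeat. Which step would both checks miss? Pooling is the obvious one. An endothelial factor correlates with endothelial genes because they occupy the same cells. Permuting targets destroys that structure, while resampling preserves it, so neither tells us its contribution.

With nineteen shared types across four compartments, we should expect it to supply much of the 0.65. But does that make our table wrong? We are asking which genes are expressed together, and being expressed in the same cell types is a real way of doing so. Similar mixtures would not produce agreement unless the orthologues also kept similar expression patterns. Proportions affect the scores, but pooling would only undermine a claim about regulation or covariation within a type.

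We should also look at the filter. Requiring an absolute correlation above 0.05 in both species removes weak and species-specific pairs, so agreement is probably higher than across all pairs. It doesn't force matching signs, however, and cannot plausibly create 0.65 from unrelated patterns.

So we can write that, among orthologous pairs passing the threshold in both species, co-expression across lung cells is substantially shared between human and mouse, with agreement near 0.65, well above the permutation null and stable to human resampling. We add that this probably largely reflects shared cell-type expression programmes and does not establish direct regulation. We list both scores, label pairs positive in both as co-expressed, and go ahead with the table.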